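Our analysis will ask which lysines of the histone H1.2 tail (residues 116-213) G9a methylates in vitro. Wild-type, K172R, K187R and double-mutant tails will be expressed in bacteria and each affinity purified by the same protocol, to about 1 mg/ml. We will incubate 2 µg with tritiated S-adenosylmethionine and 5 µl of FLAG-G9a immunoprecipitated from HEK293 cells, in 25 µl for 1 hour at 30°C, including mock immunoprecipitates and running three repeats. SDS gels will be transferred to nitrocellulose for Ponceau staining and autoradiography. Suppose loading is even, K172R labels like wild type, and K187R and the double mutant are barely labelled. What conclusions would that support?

The signal is lost whenever K187 is replaced and retained when only K172 is replaced. Arginine preserves the positive charge, so these substitutions should barely alter the behaviour of such a lysine-rich, disordered tail.

One alternative is that the poorly labelled preparations carry an inhibitor, such as salt, eluant or bacterial nucleic acid bound to the basic tail. Each contributes about 2 µl to a 25 µl reaction, a roughly twelvefold dilution of its buffer, and all were purified identically to similar concentrations. A contaminant would have to abolish nearly all activity in both K187R-containing preparations while sparing the other two. That coincidence is unlikely, and a conservative substitution gives little reason for different contaminants to copurify.

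The FLAG beads supply more than G9a, since they can carry nonspecifically bound enzymes and its partner GLP. Blank mock reactions would exclude the former, but would not exclude GLP. Some GLP contribution is plausible, although tagged G9a is probably the main activity, and this would not change the site assignment.

Nitrocellulose could also lose some of a small, very basic protein during transfer, and it absorbs much of tritium's weak emission. Neither effect should distinguish these nearly identical tails, and even Ponceau staining confirms comparable amounts on the membrane being exposed. These effects limit sensitivity to minor sites but cannot plausibly create the pattern.

With negative mocks, the results support K187 as the predominant site methylated by immunoprecipitated G9a in H1.2 residues 116–213 in vitro, with little or no contribution from K172. Any residual labelling of the double mutant suggests weak use of other lysines. The site is inferred from mutation, so mass spectrometry would provide direct confirmation and the number of methyl groups added. The experiment does not address the rest of H1.2 or methylation in cells.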